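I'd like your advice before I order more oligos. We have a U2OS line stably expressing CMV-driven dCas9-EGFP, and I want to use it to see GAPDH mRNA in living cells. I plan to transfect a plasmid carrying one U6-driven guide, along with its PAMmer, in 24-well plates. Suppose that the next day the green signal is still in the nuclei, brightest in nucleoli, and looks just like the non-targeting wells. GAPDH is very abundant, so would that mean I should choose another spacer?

Images like those can arise with a perfectly usable spacer. When fluorescent dCas9 is stably expressed from a strong constitutive promoter, guide dose can limit how much of it moves to the cytoplasm, and one cassette can leave even GAPDH without obvious labeling. Probably too little dCas9 gets loaded, although extra guide might also free it from nucleoli without any target binding. A new spacer in the same vector could look equally blank, so raise the cassette number first.

1. Clone three or six tandem copies of your present U6 guide cassette into one plasmid with an mCherry marker. The repetitive construct is the main cost. Six is not an established optimum, so build both if you can.
2. Keep a one-cassette version for comparison, and make a non-targeting plasmid to match each copy number.
3. Transfect 500 ng total plasmid per well, keeping total DNA equal and including PAMmer in every condition.
4. Image at 24 hours with the same settings throughout.
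5. In mCherry-positive cells, measure background-subtracted cytoplasmic intensity and the cytoplasm-to-nucleus ratio. You need both, because nuclear dimming alone can raise the ratio.
6. Confirm that the labeling agrees with GAPDH smFISH.

For GAPDH in this kind of line, the ratio rises with cassette number and nucleolar signal falls. If the copy-matched control rises just as much, treat the shift as nonspecific. If nothing rises, check delivery, the PAMmer, the spacer and the dCas9 level.

Should guide-free cytoplasmic background be troublesome, you can make a separate TRE3G-dCas9 line. Add 1.0 μg/mL doxycycline 12 hours before transfection and titrate for your cells, but don't assume that induction makes one cassette enough. For bulk relocation with an abundant target, your existing line is reasonable. Hold the order for new spacers and build the tandem plasmid.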